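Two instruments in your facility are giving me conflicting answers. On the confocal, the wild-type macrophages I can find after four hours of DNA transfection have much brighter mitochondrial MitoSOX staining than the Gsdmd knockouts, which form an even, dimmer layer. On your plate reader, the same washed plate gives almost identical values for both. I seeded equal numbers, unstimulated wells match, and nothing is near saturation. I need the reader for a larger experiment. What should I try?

Most likely both instruments are right, and you have fewer wild-type cells left. Transfected DNA activates AIM2, so wild-type macrophages undergo pyroptosis and wash away, while Gsdmd knockouts stay attached longer. The confocal shows brightness per cell, but the reader sums the signal, so a few bright cells can equal a full, dim layer.

Try both genotypes with and without 5 mM glycine, from an hour before transfection through every wash and the read. It suppresses rupture while leaving gasdermin D pores active, so it can reveal ROS hidden by lysis. Protection varies with the trigger, so confirm that wild-type LDH release falls to about the knockout level.

Glycine won't prevent detachment or apoptosis, so add Hoechst and count nuclei at fixed positions before and after washing. If counts and LDH match but readings stay equal, check background with cell-free dye wells and unstained cells.

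Before scaling up, pilot 30, 60, 120 and 240 minutes, and choose the latest time at which glycine keeps LDH matched. Load MitoSOX at about 2.5 µM for 15 to 20 minutes and wash before transfecting, then read without further washes. Use phenol red-free medium, black clear-bottom plates and a bottom-read area scan, with antimycin A controls and mock-transfected wells for each genotype and glycine condition. Normalise to cell counts, bearing in mind that this cannot recover the signal from lost cells.

Check the pilot on the confocal too, because oxidised MitoSOX can stain nuclei and inflate well readings, even with glycine. If protection fails, use automated imaging with a far-red dead-cell dye to measure only intact cells, although this excludes those with open pores.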